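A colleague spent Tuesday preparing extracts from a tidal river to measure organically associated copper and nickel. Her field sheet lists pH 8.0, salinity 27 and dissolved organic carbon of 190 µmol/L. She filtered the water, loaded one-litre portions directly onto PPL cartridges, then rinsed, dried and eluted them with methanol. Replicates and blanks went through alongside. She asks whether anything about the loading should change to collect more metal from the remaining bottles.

Keep loading at natural pH. Acidifying to pH 2 pays off in fresh river water, where protonating the organic ligands retains about four times the carbon, more than making up for the complexes that dissociate. For copper and nickel, that advantage is gone by a salinity of about 17. Her water is at 27, so she can expect similar or greater amounts of both metals without acid. She should process the remaining bottles the same way, subtract her blanks, and report copper and nickel extractable by PPL at natural pH.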